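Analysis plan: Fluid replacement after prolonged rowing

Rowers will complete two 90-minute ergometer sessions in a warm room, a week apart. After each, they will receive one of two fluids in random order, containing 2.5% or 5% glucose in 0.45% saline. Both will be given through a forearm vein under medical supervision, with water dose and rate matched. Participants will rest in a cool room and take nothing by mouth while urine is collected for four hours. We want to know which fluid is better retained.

The primary outcome will be retention = (water given − urine)/water given.

This measure can mislead when athletes swallow drinks of different strength, particularly milk drinks. Carbohydrate left unabsorbed after exercise keeps water in the bowel, so the stronger drink may lose in stool what it appears to save in urine. Such designs need stool losses measured under each treatment. Here both fluids enter a vein and nothing is swallowed, so neither treatment leaves unabsorbed carbohydrate in the intestine. The urine-based comparison is suitable, and we will use it without a stool term.

We will total each rower's urine over the four hours and calculate retention for each visit. A mixed model will include fluid and period as fixed effects and participant as a random effect. We will report the estimated difference between fluids, its 95% confidence interval and each person's paired values. Sweat and respiratory losses should be similar under the identical resting conditions, so they should have little effect on the comparison.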